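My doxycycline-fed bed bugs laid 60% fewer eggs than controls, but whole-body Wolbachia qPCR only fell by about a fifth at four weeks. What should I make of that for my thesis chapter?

You can report that doxycycline reduced fecundity, but not yet that Wolbachia loss caused it. A 20% fall is only about a third of a qPCR cycle, within ordinary assay noise. I'd discuss three explanations:

1. DNA overstates the surviving, active symbionts, because doxycycline is bacteriostatic and DNA lingers. This is my best bet, testable by RT-qPCR.
2. The drug reduced feeding or harmed the bugs' mitochondria. Compare engorged weights first.
3. Whole bodies masked local depletion. Measure bacteriomes and ovaries separately, and check copies per bug, since shrunken ovaries alter host normalisation.

The most useful follow-up is doxycycline and control blood, each with and without B vitamins, which Wolbachia supplies. Restored laying and hatching would strongly support a symbiont effect, while no rescue would favour toxicity.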